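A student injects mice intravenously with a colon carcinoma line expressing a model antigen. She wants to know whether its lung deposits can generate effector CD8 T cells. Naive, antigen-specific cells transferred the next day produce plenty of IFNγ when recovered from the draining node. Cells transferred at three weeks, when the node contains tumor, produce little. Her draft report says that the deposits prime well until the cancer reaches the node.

**1. Does her comparison support that conclusion?**

No. Her groups differ in both nodal invasion and time since injection. A next-day response is probably an artifact, possibly because dying injected cells activate antigen-presenting cells. With melanoma, small established lung nodules supply enough antigen to activate naive CD8 cells in tumor-free nodes, yet few of those cells acquire IFNγ production, even when the tumor is stable. Her carcinoma might likewise prime poorly well before it spreads.

**2. What experiment should she run?**

Above all, she needs a transfer into mice with established deposits and clean nodes.

She should first map invasion across transfer and harvest days by quantitative PCR for a tumor-specific transcript, normalized to a housekeeping gene. Unchallenged nodes set the threshold, and spiking in 1 to 1,000 tumor cells establishes sensitivity, which can reach about ten cells per million. Culture outgrowth or fluorescent tumor labeling provides confirmation.

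She should then transfer cells on day 1 as a positive control, after establishment but before invasion, and after invasion. She also needs unchallenged recipients and a noninvasive line, since an aggressive tumor can enter the node during the assay.

Harvest intervals must match across groups so that exposure time is equal. She should stain for the transient marker CD69 at 24 hours. In parallel mice, she should stain for intracellular IFNγ five days after transfer, following five hours of peptide restimulation.

**3. How should she read the results?**

Low IFNγ with baseline CD69 suggests that the antigen went unnoticed. Low IFNγ with normal CD69 induction suggests incomplete differentiation. She should confirm division by dye dilution and exclude other fates by measuring IL-4, IL-5, IL-9, IL-10 and IL-17. A defect in nodes that remain clean shows that invasion is unnecessary, although it does not identify the cause.

The melanoma evidence is narrow and laboratories disagree, so these groups must decide the matter for her carcinoma.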